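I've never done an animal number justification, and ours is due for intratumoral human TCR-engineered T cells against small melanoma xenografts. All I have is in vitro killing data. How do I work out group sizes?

Base the numbers on a power calculation for one primary endpoint, such as tumor volume on a fixed day before controls reach their humane limit. You will probably land at 8 to 10 mice per group.

In vitro killing supports the rationale but won't predict effect size. Instead, choose the smallest difference worth detecting, and take variability from a colleague's or published growth data for your melanoma line. Convert any SEM to SD by multiplying by the square root of n.

Check your figures in G*Power, then write something like: "Detecting a 50% reduction in mean tumor volume, assuming an SD of 35% of the control mean, requires 9 mice per group (two-sided t test, alpha 0.05, 80% power). Allowing for 10% engraftment failure, we request 10 per group."

I'd use vehicle, untransduced or irrelevant TCR T cells, and your engineered cells, naming engineered versus control T cells as the primary comparison. That makes 30 mice, or 60 with a repeat using a second donor. State that you will randomize by tumor size and measure blind.

Locally injected control T cells, especially unexpanded ones, can clear minimal residual tumor over a few weeks despite barely killing in vitro. This may not apply to intact melanomas, but match controls for donor and expansion, and favor early tumor volume over cure rate.

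If you can't find usable data on variability and control T cell effects, request a pilot of 5 per group to estimate both and fix the endpoint day. Committees routinely accept this without a power calculation. Include the provisional main study in the same application, since that may save you an amendment.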